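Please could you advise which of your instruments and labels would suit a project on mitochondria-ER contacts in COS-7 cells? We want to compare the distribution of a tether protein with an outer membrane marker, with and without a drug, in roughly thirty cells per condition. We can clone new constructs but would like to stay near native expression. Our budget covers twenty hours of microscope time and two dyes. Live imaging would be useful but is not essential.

I'd choose a STED system with 775 nm depletion, if your facility has one. Image the outer membrane by STED using weakly expressed Halo-OMP25 and SiR ligand, since Halo usually labels more densely than SNAP. Tag the tether with GFP at its own locus and record it confocally first. A scarce tether can break into chance dots in STED, pulling correlation towards zero. Confocal limits the comparison to about 250 nm, so pilot a Halo-tagged tether if you need finer detail.

If knock-in is too slow, use a weak promoter and check expression by western blot. Identify contacts with ER-targeted SNAP and a cell-permeable 580 to 610 nm ligand. Start both dyes at 0.5 µM for 30 minutes, then wash. Fix with warm 4% formaldehyde for consistent drug timing.

Allow four hours for setup and controls, including tether signal in the dimmer condition, twelve for three replicates of ten cells per condition, and four for live imaging or repeats. If bleaching is a problem, Airyscan or SIM is gentler.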